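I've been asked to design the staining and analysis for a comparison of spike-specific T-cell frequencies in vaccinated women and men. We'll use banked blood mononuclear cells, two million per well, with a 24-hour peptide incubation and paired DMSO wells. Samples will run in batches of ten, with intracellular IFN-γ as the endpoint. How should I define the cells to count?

The tempting definition rests on one marker. That is safe only where somebody has shown that nothing else carries it, because a change of conditions can bring other lineages into the gate. I remember that in cold-exposed mouse brown fat, the macrophage stain F4/80 also picks up dendritic cells, which probably account for most of the apparent macrophage division.

So who else makes IFN-γ in my wells? With spike peptides, production at eight hours is confined to conventional T cells. By 24, their IFN-γ has roused MAIT, γδ and NK cells, which can be most of the positives. I'd overcount, particularly among CD8 cells, where most MAIT cells fall. MAIT abundance also varies with sex, so I could manufacture the very difference we're looking for.

Can my controls rescue this? The DMSO well has no peptide response to start the chain, and CD69 rises on bystanders too, so no.

I'll ask whether we can stop at about eight hours. If we can't, I'll select live, single CD3+ lymphocytes, exclude TCRγδ+ cells, and exclude MAIT cells as Vα7.2+CD161-high, using both markers because some conventional cells carry either. Only then will I gate CD4 and CD8, count IFN-γ+ cells, and subtract a DMSO value obtained the same way.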